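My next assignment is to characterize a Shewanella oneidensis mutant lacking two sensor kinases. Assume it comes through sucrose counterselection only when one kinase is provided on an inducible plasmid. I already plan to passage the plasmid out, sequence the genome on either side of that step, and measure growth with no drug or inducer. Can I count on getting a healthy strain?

No, I can't. Vibrio cholerae O395 Δhnox ΔnosP needs a plasmid to be made and grows nearly normally after losing it, but that outcome is unproven for other genes or species. It does mean that difficult construction is too little evidence for lethality.

I'll give the mutant and its plasmid-carrying parent a few days without selection or inducer, then patch about 100 colonies apiece. Loss from the parent alone, very sick clones or reliance on suppressors will send me to depletion with protein measurements. Otherwise, I'll work with the sequenced null.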